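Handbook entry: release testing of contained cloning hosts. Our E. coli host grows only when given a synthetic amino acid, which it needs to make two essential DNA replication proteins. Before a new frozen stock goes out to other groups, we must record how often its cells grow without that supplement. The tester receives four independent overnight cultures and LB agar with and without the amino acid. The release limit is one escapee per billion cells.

Most people would start by counting colonies on unsupplemented LB, and that is correct for this host. LB can undercount when containment rests on a wall precursor such as D-alanine or diaminopimelate, probably because weak-walled escapees burst. Those strains also need testing on agar with sucrose and magnesium. This host's requirement concerns DNA replication and leaves its supply of wall precursors intact, so follow the standard procedure.

1. Wash each culture, because leftover supplement permits background growth.
2. Plate dilutions on supplemented LB, because the denominator must be viable cells.
3. Spread about 10¹⁰ cells per culture across many unsupplemented plates, so that an empty set supports a bound below the limit.
4. Incubate at 37°C until counts stop rising, since escapees may be slow.
5. Restreak colonies on unsupplemented LB to exclude those that lived on carryover.
6. Divide confirmed escapees by viable cells plated and give a confidence interval. If none appear, record three divided by cells plated as the 95% upper bound, because empty plates do not prove that escape is impossible.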